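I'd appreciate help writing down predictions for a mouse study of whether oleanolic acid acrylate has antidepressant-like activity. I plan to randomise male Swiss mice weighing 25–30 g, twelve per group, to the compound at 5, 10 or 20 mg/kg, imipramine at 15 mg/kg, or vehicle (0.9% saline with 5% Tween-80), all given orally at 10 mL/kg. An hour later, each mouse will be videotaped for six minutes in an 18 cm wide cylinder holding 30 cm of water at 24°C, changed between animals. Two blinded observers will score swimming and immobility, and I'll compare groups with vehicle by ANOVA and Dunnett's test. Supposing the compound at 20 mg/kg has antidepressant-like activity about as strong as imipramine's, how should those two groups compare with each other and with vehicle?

Let's sketch what a mouse does in the cylinder. It swims and struggles early on, then spends more and more time floating. Antidepressant-like activity reduces that floating, so immobility is our main readout. We should fix the scoring window beforehand, conventionally the last four of the six minutes.

Could the setup hide a real effect? At 30 cm the mice cannot prop themselves on the bottom, 24°C is a standard temperature, and an hour is reasonable for oral absorption. Oral imipramine at 15 mg/kg is a modest dose, so we shouldn't expect floating to disappear, but it is a reasonable positive control in Swiss mice.

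Would equal activity have to look identical? Imipramine affects both noradrenaline and serotonin, so some of its extra activity could appear as climbing. Two treatments could therefore reduce immobility equally while differing somewhat in swimming. That leaves our main prediction intact.

We might also worry about general stimulation, which reduces immobility without any antidepressant-like action. Here we are assuming real activity, so this doesn't change the prediction, although an open-field test would help when we interpret actual results.

We should therefore predict that the 20 mg/kg compound group and the imipramine group will both be less immobile than vehicle, by about the same amount, and will generally swim more. As a rough illustration, if vehicle mice float for 160 of the last 240 seconds, both treated groups might float for 100 to 120 seconds. With a standard deviation of roughly 35 seconds, twelve mice per group would usually detect that reduction by Dunnett's test. That test compares each group only with vehicle, so to describe how closely the compound matches imipramine, we should also report their direct difference and its confidence interval, expecting it to lie near zero.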